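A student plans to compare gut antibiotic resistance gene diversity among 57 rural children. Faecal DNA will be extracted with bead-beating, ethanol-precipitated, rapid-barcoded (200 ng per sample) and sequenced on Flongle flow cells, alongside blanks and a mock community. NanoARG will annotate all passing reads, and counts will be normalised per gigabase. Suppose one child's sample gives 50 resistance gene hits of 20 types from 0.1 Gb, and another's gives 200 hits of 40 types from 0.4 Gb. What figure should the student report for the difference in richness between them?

Let's put the two children side by side. We have 50 hits in 0.1 Gb and 200 in 0.4 Gb, so both give 500 hits per gigabase. That division makes sense because hits grow roughly in proportion to sequence. If we do the same with types, we get 200 and 100 per gigabase, and the child who looked half as rich now looks twice as rich.

The trouble is that types accumulate along a flattening curve. We find common genes early, and further reads increasingly repeat them. Raw richness therefore favours the deeper sample, while dividing by gigabases overcorrects. Could we ignore depth? Only if both curves had levelled off, which is unlikely at 2.5 and five hits per type. Blanks and the mock community won't tell us whether these children's curves have.

Let's size the effect by drawing 50 of the second child's 200 hits. If all 40 types have five hits each, we expect roughly 31 types. If one dominates and the other 39 occur once, we expect roughly 11. Against the first child's 20, the same totals allow a difference in either direction.

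So we can't report a richness difference from these totals, whether 20 types or a twofold ratio. We should repeatedly subsample the second child's reads to 0.1 Gb, count the types, and report the mean minus 20, with its spread and both accumulation curves. Across all 57 children, we should compare richness at a common depth and keep per-gigabase figures for abundance.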